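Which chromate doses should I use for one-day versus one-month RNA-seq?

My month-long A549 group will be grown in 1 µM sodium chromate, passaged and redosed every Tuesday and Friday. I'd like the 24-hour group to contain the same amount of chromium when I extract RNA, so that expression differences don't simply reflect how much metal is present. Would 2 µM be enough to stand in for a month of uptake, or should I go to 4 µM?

Your month-long cells are being passaged throughout, and A549 cells kept that way in 1 µM chromate contain only about a third as much chromium at harvest as they do after 24 hours. Cell division may dilute the metal, or the gap may reflect the interval since the last feed. Both of your proposed doses would enlarge the mismatch and mix a dose effect into your gene list.

Before making libraries, run the long treatment for two weeks, measuring chromium weekly beside untreated cells and a one-day 1 µM group. Express each result as chromium amount / (cell number × mean cell volume).

If the long treatment reads lower, as you should expect, multiply 1 µM by the chronic-to-acute ratio. A threefold gap points to roughly 0.35 µM, provided uptake remains proportional down there. Check by treating comparable cultures with 0.1, 0.2, 0.35, 0.5 and 1 µM for 24 hours, then interpolate to the chronic level. Drop the 2 and 4 µM options and sequence the one-day group at that interpolated dose.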